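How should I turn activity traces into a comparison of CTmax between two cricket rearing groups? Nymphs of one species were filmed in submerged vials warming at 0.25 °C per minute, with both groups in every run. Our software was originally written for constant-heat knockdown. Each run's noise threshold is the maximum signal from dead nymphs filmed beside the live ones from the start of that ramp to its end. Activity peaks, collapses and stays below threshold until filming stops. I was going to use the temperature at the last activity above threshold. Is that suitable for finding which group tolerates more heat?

Yes, use that endpoint. The particular reason to expect inflated ramp values arises when the threshold comes from a constant-temperature assay. Such a calibration can miss bubbles and other artifacts in warming water, allowing false movement to be recorded long after coma.

Your thresholds come from dead animals that went through the same ramps in full, so they already include the noise at the hottest temperatures. The quiet ends of your traces fit with that. The software's original purpose does not matter, and you can proceed normally:

1. Sum activity in bins of about 15 seconds, using identical bins for live and dead nymphs.
2. Subtract the run's threshold from each live trace and replace negative values with zero.
3. Find each nymph's last nonzero bin and record the measured temperature at that time as its CTmax.
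4. Mark the endpoints on plots of activity against temperature. From your description, they should sit at the end of the collapse.
5. Do the routine manual scoring of a subset from both groups. Calculate automated minus manual values, and test whether the methods differ and whether that difference depends on the group.
6. Compare CTmax between groups with run as a block, and report the difference with its confidence interval.
7. Extract total distance moved and the last crossing of the vial's midline as well, since they can reveal rearing effects that last movement misses. Use the body centre to define a crossing for both software and observer, and report how many nymphs never cross.

In your methods, give the ramp rate, bin width and source of the threshold. Any threshold can miss very faint twitches, so the manual subset will tell readers how closely your absolute values match scoring by eye. Nothing you describe calls for adjusting the values downward or labelling them as probable overestimates.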